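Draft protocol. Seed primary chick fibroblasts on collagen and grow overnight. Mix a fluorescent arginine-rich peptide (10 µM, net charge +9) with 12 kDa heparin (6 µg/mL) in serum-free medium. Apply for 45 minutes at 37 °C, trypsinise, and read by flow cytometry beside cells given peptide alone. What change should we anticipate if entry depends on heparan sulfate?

Comments. The blocking agent is a polymer facing more ligand than it can hold. In that position a polymer may assemble the ligand into large complexes, offering cells another way to take it up.

Here 0.5 µM chains meet twenty peptides each, against an estimated capacity of six (55/9). With a homeodomain protein, such an excess can increase uptake severalfold, probably by aggregate endocytosis. For your peptide this is only a suspicion, as another cationic peptide is inhibited even by low doses. Brighter cells, however, could be misread as evidence against heparan sulfate dependence.

Heparin at this dose could move uptake either way, even if entry normally needs heparan sulfate. Amend the draft as follows.

1. Test 0, 2, 6, 20, 60 and 120 µg/mL. Sites match peptide near 20, and competition controls should start at 60.
2. Check peptide alone and the low and high mixtures by dynamic light scattering. Dose without spinning or filtering.
3. Repeat any enhancing dose at 4 °C beside equally cold peptide alone. An aggregate-driven rise should become inhibition.
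4. Substitute a 20-residue heparin fragment at 37 °C, and check that particles and enhancement both disappear.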